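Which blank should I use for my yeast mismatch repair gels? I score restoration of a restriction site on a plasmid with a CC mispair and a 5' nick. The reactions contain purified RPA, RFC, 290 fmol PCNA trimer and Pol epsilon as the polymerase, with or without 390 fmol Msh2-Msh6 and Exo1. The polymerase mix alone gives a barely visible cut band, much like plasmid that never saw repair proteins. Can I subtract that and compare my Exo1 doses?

Yes, ordinary blank subtraction is fine for these reactions.

The choice of blank becomes tricky when abundant Pol delta is doing the synthesis. That enzyme can restore the site without excision by displacing the nicked strand, leaving a flap that slows one fragment. A slight excess of Msh2-Msh6 over PCNA nearly eliminates that product, and yield recovers once a nuclease is supplied. The polymerase-only lane then overstates the background in the complete reaction.

You are using Pol epsilon, which does not displace the strand. There is no such product for Msh2-Msh6 to suppress, even though you have more Msh2-Msh6 than PCNA. Your faint band also matches untreated plasmid, which points to a little cuttable DNA in the substrate preparation. That contribution should be the same in every tube.

Calculate the cut fraction in each lane as cut DNA divided by total DNA, subtract the blank fraction, and plot the result against Exo1 dose. Keep your usual controls omitting Msh2-Msh6 or Exo1, and confirm the expected fragment sizes. You have no need to adjust PCNA or look for a dip in yield.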